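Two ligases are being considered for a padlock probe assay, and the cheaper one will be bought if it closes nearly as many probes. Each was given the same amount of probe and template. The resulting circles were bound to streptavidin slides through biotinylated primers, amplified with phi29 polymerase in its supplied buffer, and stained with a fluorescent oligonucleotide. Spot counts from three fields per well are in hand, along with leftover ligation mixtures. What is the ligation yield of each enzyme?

Work forward from the probes to the image:

Total spots = input probes × ligation yield × fraction captured × spots per captured circle.

Solving for yield requires the last factor. In plain buffer it cannot be assumed to equal one, because products sprawl over the glass as dim patches with several peaks. Some escape detection and others are counted repeatedly.

Bring that factor near one by capturing the leftover circles and amplifying them with 15% PEG 4000, which makes the products bright and round. Use 15 µl of 50% stock per 50 µl of phi29 reaction, for two hours at 37 °C. Compaction oligonucleotides leave far fewer countable spots. Since this optimum rests on one slide type, check 0, 10, 15 and 20% on yours.

Next, measure input and unbound circles by digital PCR across the ligation junction. The fraction captured is (input − unbound)/input, usually about half. Multiply mean spots per field by well area/field area to get total spots. For each enzyme, it follows that:

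Ligation yield ≈ total spots/(input probes × fraction captured).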